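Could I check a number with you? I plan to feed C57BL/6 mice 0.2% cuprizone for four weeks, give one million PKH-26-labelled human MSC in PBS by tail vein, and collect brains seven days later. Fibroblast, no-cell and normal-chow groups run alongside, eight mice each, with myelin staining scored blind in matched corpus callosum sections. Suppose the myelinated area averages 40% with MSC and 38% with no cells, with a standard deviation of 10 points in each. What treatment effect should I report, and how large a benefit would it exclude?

The estimated effect is 40 minus 38, or 2 percentage points of myelinated area. With eight mice per group and a standard deviation of 10, the standard error of the difference is 10 × √(1/8 + 1/8), or 5 points. On 14 degrees of freedom, the 95% margin is 2.145 × 5, or about 10.7 points. This assumes that the standard deviation describes variation between mice, with sections averaged within each animal.

One possible concern is that spontaneous remyelination could hide a benefit if cuprizone is withdrawn at injection. That would require untreated mice to be approaching normal staining by collection. A value of 38% should be well below that of intact corpus callosum, which the normal-chow group will show directly, so a ceiling is unlikely.

Another is that intravenous MSC largely lodge in the lungs, and human cells are cleared quickly in immunocompetent mice. This could explain a small effect, but it does not bias the comparison, because delivery and survival are part of the treatment being tested. It only restricts the conclusion to this dose, route and interval.

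The effect to report is therefore an increase of 2 percentage points, with a 95% confidence interval of −8.7 to +12.7 (p ≈ 0.70). The data exclude, at that confidence, a benefit larger than about 13 points at seven days, equivalent to roughly a third of the no-cell mean. No benefit has been demonstrated, but a gain of 5 or 10 points remains compatible with the result, as does modest harm.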